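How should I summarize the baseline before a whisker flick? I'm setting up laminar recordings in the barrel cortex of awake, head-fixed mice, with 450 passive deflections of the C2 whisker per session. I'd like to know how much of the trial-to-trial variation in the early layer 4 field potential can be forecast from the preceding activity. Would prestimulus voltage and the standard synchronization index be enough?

Keep the voltage, but tune the index. In awake mouse barrel cortex, the standard 1–5 Hz over 1–50 Hz power ratio understates predictability. Tuning its numerator raises held-out variance explained by about half, typically with a band near 1–27 Hz.

Set aside 30% of trials. From one channel near layer 4, take mean voltage over the last 10 prestimulus milliseconds minus the −1000 to −200 ms mean, plus the ratio from a 2-s prestimulus spectrum. For each session, choose the numerator's upper limit between 5 and 40 Hz by five-fold cross-validation, then report variance explained on the trials you set aside.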